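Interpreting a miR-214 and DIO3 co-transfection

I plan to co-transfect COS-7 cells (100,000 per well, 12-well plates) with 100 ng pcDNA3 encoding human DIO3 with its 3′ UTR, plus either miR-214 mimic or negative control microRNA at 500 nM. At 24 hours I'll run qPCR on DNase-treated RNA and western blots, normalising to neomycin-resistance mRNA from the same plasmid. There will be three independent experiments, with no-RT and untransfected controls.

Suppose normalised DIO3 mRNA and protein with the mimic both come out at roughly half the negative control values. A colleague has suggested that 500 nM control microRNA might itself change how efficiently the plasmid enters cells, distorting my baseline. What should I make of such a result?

Small RNA at 500 nM could affect plasmid delivery, for example by competing for transfection reagent. However, both groups receive the same concentration of similar RNA, so they should share that effect. Any remaining difference in delivery would change DIO3 and neomycin-resistance expression together, because they come from one plasmid, and your normalisation would cancel it. Your colleague's concern therefore would not explain a twofold drop in the ratio.

With clean no-RT and untransfected controls, the result means that miR-214 roughly halves expression from your DIO3 construct. The matching falls in mRNA and protein suggest that it acts mainly by lowering transcript abundance, consistent with targeting of the 3′ UTR.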